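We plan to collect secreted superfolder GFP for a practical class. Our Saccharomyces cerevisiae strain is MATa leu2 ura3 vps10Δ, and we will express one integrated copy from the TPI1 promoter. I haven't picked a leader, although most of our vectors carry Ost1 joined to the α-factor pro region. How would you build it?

That leader has parts with overlapping benefits, which can leave one contributing only a cost. Cotranslational Ost1 already gets this GFP into the endoplasmic reticulum, making the pro region's main service unnecessary. In wild-type cells, the hybrid can then yield less than Ost1 alone because more product is diverted to the vacuole. That diversion requires the receptor Vps10, however, and your strain has none.

Use your usual hybrid vector. Clone mature GFP in frame after the leader, integrate it and harvest the medium. Labs report mixed results with these leaders, so another protein would need its own comparison. For this one, just confirm amount and size on your routine blot.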